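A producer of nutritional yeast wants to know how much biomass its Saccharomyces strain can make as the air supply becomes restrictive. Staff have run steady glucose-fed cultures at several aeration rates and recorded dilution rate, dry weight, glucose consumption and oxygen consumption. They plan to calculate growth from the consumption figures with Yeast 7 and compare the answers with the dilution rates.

Cells obtain ATP by fermentation and respiration. With glucose uptake g and oxygen uptake o, a rough energy balance gives growth as μ = Y(ag + bo − m), where a and b are ATP yields, m is maintenance and Y is biomass per ATP. Both uptakes must therefore be fixed: r_1714 = −g and r_1992 = −o.

An artificial energy source L would add YL to predicted growth, mattering most when respiration is restricted. This is probably how Yeast 7's loop through unsupported mitochondrial aspartate transport inflates growth at high g/o. Raising m lowers predictions everywhere, so it cannot cancel an error confined there.

It follows that the transporter, r_1117, needs bounds of (0, 0) in every culture. Maximize growth before and after blocking it, and plot prediction error against g/o. If excess persists, fix the worst case at optimal growth and minimize Σ|v|, the total absolute flux. Trace surviving loops, block unsupported reactions singly, and rerun every culture. Adjust m last. The correction remains untested without oxygen.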